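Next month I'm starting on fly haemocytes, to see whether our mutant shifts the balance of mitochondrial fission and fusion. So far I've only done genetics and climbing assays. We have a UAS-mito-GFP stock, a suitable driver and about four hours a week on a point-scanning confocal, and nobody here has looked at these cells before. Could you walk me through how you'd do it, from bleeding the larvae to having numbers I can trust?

I'd start with live snapshots of mitochondrial shape, since haemocytes flatten nicely on glass. Raise uncrowded mutant and background-matched control larvae at 25 °C, each with one copy of driver and mito-GFP. Include Drp1 RNAi and Marf RNAi as elongated and fragmented controls, and set up those crosses now.

Wash and dry three to five wandering third instars, then tear the cuticle in 100 µl of room-temperature Schneider's medium on a concanavalin A-coated glass-bottomed dish, avoiding the gut. Let the cells spread for 30 minutes and image within the next 30, staggering dishes to match timing. Practise on an ordinary fluorescence microscope to save confocal hours.

Use a 63x oil objective, low 488 nm power, roughly 80 nm pixels and 0.3 µm z-steps. Choose spread plasmatocytes in transmitted light to avoid bias. Aim for 20 to 30 cells per genotype from each of at least three independent crosses, with controls in every session. If movement blurs stacks or time runs short, fix in 4% formaldehyde for 15 minutes.

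Measure branch length, form factor and object count per mitochondrial area with Fiji's Mitochondria Analyzer, checking masks blind and treating each cross as one replicate. Form factor is 1 for a circle and normally falls as tubules fragment. If your control mitochondria are already dots, though, a rise could mean either elongation or budding during fission. In that case, check the raw images for tubules or buds and measure size independently, ideally by electron microscopy, where smaller profiles support fragmentation.

Trust the pipeline once it separates your RNAi controls. If the mutant differs, film cells every three to five seconds for five minutes and count events to learn whether fission or fusion changed.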